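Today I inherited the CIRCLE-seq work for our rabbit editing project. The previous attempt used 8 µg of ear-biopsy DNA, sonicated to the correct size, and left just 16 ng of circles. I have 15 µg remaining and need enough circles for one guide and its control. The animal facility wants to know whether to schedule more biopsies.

I will hold off on biopsies. Extrapolating from 0.2% recovery demands 250 µg, but that assumes I keep sonicating. Fragmenting with enzymes may lift recovery to several percent, possibly because the ends ligate better. That gain is not well established, so I need my own measurement. I will digest 3.5 µg to 300 bp in buffer without EDTA, make circles as before, and divide their mass by the input. Dividing 500 ng by that fraction gives my real DNA requirement. Only if it exceeds my supply will I ask for tissue.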